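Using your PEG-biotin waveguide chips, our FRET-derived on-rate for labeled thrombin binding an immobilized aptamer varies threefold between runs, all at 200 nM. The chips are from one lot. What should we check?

My best bet is that free, active thrombin is not really 200 nM in every run, because it adsorbs readily to plastic and loses activity in dilute solution. Compare off-rates first: if they are steady, suspect concentration, and if they also vary, suspect buffer or temperature. Faulty event detection can give either pattern.

1. Standardize protein handling. Dilute a single-use aliquot immediately before loading, using low-binding tubes and 0.1% PEG 8000 or 0.1 mg/mL BSA. Exchange the chip solution two or three times so leftover buffer cannot dilute it. Check labeling efficiency between batches, since unlabeled thrombin lengthens apparent waits.
2. Keep aptamer folding consistent. Fix the salt, temperature and annealing procedure. The common G-quadruplex aptamers need consistent potassium, typically 5 to 10 mM, and association is sensitive to ionic strength. Glucose oxidase scavenging can also acidify the buffer, so measure pH afterward.
3. Reanalyze the fastest and slowest runs identically. Use only single-donor wells and take rates from unbound dwells. Missed events lower the apparent on-rate, while acceptor blinking raises it. Stuck thrombin can also add false events by raising the acceptor (A) without lowering the donor (D). If you see this, exclude donor blinks and bleaching and threshold A × (D − D0)² per trace, where D0 is that molecule's unbound donor intensity. This can miss low-FRET binding, so check assignments against both channels.

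The quickest direct test of concentration is to assay solution recovered from the chip with a chromogenic thrombin substrate. If activity tracks the apparent on-rate, you have the cause. Should scatter persist, measure 50, 100, 200 and 400 nM in one session and fit the slope, where a shortfall at low concentrations suggests adsorption.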